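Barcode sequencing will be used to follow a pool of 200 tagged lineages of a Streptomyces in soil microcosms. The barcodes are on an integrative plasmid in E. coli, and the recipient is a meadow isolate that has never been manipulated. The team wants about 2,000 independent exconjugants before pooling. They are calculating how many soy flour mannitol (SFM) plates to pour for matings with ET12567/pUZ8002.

Let n plates each receive R viable recipients. A fraction f become exconjugants, and a fraction k of those are recognized and kept. The harvest is N = nRfk, so n = 2,000/(Rfk).

Extra plates cannot compensate if f is effectively zero, which can happen on SFM despite good growth. Therefore measure f first, as exconjugants per recipient colony-forming unit, on both SFM and casein starch agar (10 g/L starch, 1 g/L casein, 0.5 g/L K₂HPO₄, 15 g/L agar, pH 7). Include 10 mM MgCl₂ and plasmid-free controls on each. Evidence is too sparse to predict the winner.

The donor also enters f. Where methylated DNA is tolerated, S17-1 can multiply it by ten or more, so pilot both donors on both media.

Finally, k falls when late or shiny, nonsporulating colonies are discarded. Hold plates at least ten days, restreak such colonies selectively without added magnesium or calcium, and test for both junctions and loss of the empty site.

Scale up whichever combination gives the most verified colonies per plate.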